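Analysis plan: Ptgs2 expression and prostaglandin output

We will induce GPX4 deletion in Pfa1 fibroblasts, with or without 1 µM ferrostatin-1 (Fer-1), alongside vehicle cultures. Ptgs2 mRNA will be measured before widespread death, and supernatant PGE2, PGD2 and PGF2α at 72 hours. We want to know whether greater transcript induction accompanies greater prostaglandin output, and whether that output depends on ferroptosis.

First, add uninduced cultures receiving 1 µM Fer-1 for 72 hours to every independent replicate. This exposure lowers basal prostaglandin release in Pfa1 cells. An induced culture given Fer-1 could therefore match vehicle while remaining well above its own baseline.

Second, compare each prostaglandin between vehicle and Fer-1 alone. Confirm that basal concentrations are high enough to quantify a decrease, and count cells to determine whether lower numbers account for it.

Third, incubate and assay cell-free medium in parallel. Live cells deplete many oxylipins already in medium, so a rise over vehicle may reflect lost consumption. Several prostaglandins do exceed both references in this model, but we will check each of ours. Passing shows net accumulation without separating production from removal.

Fourth, where Fer-1 lowers the baseline, fit:

log concentration = replicate + induction + Fer-1 + induction × Fer-1

The interaction compares induced/vehicle with (induced plus Fer-1)/(Fer-1 alone). A negative term means Fer-1 reduces fold induction. This is our first-choice test, although it has not been validated for this use.

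Fifth, corroborate by measuring the same prostaglandins in FSP1-overexpressing cells, both induced and uninduced. FSP1 blocks ferroptosis by suppressing lipid peroxidation and might shift the baseline too. Agreement with Fer-1 will support dependence on peroxidation, though not necessarily on death.

Sixth, plot Ptgs2 fold induction against prostaglandin fold induction, calculating both from the matching uninduced group.

Why does Fer-1 depress basal output? That remains unresolved. A requirement for lipid reactive oxygen species in basal synthesis is one conjecture, and separate effects on enzymes or cell number are others. None changes the design.

We will decide analyte by analyte. A lowered, quantifiable baseline makes Fer-1 alone the rescue reference. If medium exceeds live-cell supernatant, a release claim must clear medium. Where neither holds, we will retain the vehicle comparison.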